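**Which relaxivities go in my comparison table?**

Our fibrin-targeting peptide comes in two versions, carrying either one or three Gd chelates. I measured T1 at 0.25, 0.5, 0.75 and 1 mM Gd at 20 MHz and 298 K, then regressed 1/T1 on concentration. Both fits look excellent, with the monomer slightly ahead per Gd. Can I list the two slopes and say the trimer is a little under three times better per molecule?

**Best answer**

First check that each probe has a constant relaxivity. A monomer beating its multimer per Gd hints at self-association, which slows tumbling and can roughly double r1 between tens of micromolar and a few millimolar. A short series can hide that inside an excellent fit.

Using Gd-assayed stocks, make about eight concentrations from 0.02 to 2.5 mM, solubility permitting. Replicate the blank and the lowest samples, where errors matter most. For each sample, compute r1 = [1/T1 − 1/T1(buffer)]/c, using seconds and mM Gd, and plot it against log c with error bars.

A flat plot justifies listing the slope. For a rising plot, publish the curve and tabulate the dilute plateau with its concentration range. If it never levels off, mark the lowest reliable value as a probable upper bound. Then triple the trimer's dilute value and divide by the monomer's. The advantage could be well above three.

The evidence for association is limited and indirect, so test both compounds. Neither result establishes relaxivity on fibrin.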